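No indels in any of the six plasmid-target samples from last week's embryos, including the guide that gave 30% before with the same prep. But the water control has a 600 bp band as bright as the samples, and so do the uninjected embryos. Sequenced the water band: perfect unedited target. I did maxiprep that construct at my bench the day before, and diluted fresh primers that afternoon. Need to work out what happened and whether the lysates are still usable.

I most likely got maxiprep plasmid into the primer dilutions, and it is swamping any edits. The lysates are probably fine unless it also reached the lysis buffer.

1. I'll bleach the bench, then use another bench, clean pipettes, filter tips and fresh reagents. The primer stocks were opened that afternoon too, so I'll reorder now.
2. I'll run water controls with old and new primers, plus lysis buffer alone and uninjected lysate with new primers. A band only with old primers confirms the source.
3. If the new blanks and uninjected lysate are clean, I'll reamplify all six, expecting about 30% from the proven guide.
4. If only the uninjected lysate or lysis buffer stays positive, I'll reinject, since cleanup cannot separate contaminating from injected plasmid.

Future maxipreps stay away from my PCR bench.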